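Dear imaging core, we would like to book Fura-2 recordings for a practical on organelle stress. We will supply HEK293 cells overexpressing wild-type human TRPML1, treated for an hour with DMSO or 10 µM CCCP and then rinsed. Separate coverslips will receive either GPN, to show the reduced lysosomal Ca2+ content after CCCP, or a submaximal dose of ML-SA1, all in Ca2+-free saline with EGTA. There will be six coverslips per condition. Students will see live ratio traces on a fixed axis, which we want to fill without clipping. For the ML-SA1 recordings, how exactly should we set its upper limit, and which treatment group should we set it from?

The obvious choice is the DMSO group, since a smaller GPN response after CCCP suggests less calcium for ML-SA1 to release. That follows only if store content limits the response, though. GPN gives a rough indication of the available pool, whereas a submaximal ML-SA1 peak also depends on how readily TRPML1 opens and how quickly the cytosol is cleared.

CCCP could change both. Mitochondrial stress generates reactive oxygen species, which can activate wild-type TRPML1 and could sensitize it to an agonist. A submaximal dose leaves room for that enhancement, and overexpression provides plenty of channels. Depolarized mitochondria also take up less calcium, and any fall in ATP would slow the pumps. A rinse won't necessarily reverse an hour of this. A smaller store could therefore produce a taller peak.

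Could something else dominate the scale? Overexpressed TRPML1 can reach the plasma membrane, but your EGTA saline removes influx as a serious concern. Ratioing largely handles differences in dye loading. Severe store depletion could still outweigh the sensitization, so I can't be certain of the ordering, but I lean toward CCCP giving the larger ML-SA1 response, possibly from a higher baseline. Scaling to DMSO would risk clipping the traces you most want to discuss.

Plan to set the limit from the CCCP group. Before the class, record two or three spare CCCP coverslips with the same dose, rinse timing and optical settings, plus a matched DMSO coverslip to check the ordering. Take the highest background-corrected 340/380 peak among the traces students will actually see, using individual cells if those are displayed. Set the upper limit to baseline plus 1.2 times that rise, so a baseline of 0.5 and a peak of 2.0 would give 2.3. Use that axis for both groups, substituting the DMSO peak only if it proves higher.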